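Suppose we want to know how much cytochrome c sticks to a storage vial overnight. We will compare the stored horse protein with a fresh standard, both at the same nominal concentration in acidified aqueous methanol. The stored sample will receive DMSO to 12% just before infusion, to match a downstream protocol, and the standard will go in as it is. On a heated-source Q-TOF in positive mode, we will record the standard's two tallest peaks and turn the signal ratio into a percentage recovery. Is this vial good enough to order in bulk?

Only one of those two solutions contains DMSO, and yet the other one picks the peaks. When a small, acid-unfolded protein goes through a heated source, its average charge falls as DMSO climbs past about 3%, ending some one to three charges lower near 15%. Your two chosen peaks can fade while their neighbours at higher m/z grow, and you would blame the vial for protein it never took.

Now, results vary from lab to lab, so look for yourself. Open the window wide, especially at the high m/z end. Infuse fresh protein without DMSO, then with 12%, then flush and repeat the first, holding protein, acid and source settings constant. For each spectrum, multiply each charge by its intensity, add up, and divide by total intensity. If DMSO moves that average further than the two plain runs differ, switch to the adjacent states with the most signal in DMSO.

Most important for the recovery figure, give the standard 12% DMSO too. Judge the vial only from that matched comparison.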